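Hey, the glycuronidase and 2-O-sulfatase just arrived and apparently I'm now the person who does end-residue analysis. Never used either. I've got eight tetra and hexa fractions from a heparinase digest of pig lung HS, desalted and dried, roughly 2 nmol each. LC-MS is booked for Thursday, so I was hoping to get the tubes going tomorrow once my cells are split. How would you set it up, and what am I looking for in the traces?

Set up four tubes per fraction: no enzyme, glycuronidase alone, 2-O-sulfatase alone, and sulfatase followed by glycuronidase. The glycuronidase removes the unsaturated uronate that heparinase leaves at the nonreducing end, but only if it has no 2-O-sulfate. The sulfatase removes that block.

Dissolve each fraction in 20 µL of water and use 2 µL (200 pmol) per tube, leaving over half for repeats. Follow the suppliers' conditions where given. Otherwise, try 20 µL reactions in 25 mM ammonium acetate near pH 7 at 30 °C, with about 1 mIU of enzyme, checking the unit definition because suppliers differ. Keep phosphate and sulfate low, since they can inhibit sulfatases. Give the sulfatase three to four hours, add the glycuronidase, and leave everything overnight. Start before you split your cells and the timing works nicely.

Run the same four tubes on two unsaturated disaccharide standards, one with 2-O-sulfate and one without, so you can tell resistance from dead enzyme. Stop at 95 °C for two to three minutes, spin, and freeze the supernatants until Thursday.

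In the traces, make the call from the sulfatase-only tube: a 2-O-sulfated end loses 79.96 Da, and an unchanged one is probably unsulfated. As support, an unsulfated end may lose 158.02 Da with glycuronidase alone, and a sulfated one 237.98 Da with both. Don't require either or read glycuronidase resistance as 2-O-sulfation. Tetrasaccharides that survive heparinase are often 3-O-sulfated, and those can resist even with a free 2-OH.

Divide those shifts by the charge for m/z. Glycuronidase products lose their 232 nm absorbance, so find them by extracted ion chromatogram. Sulfate also falls off in the source, so believe a loss of 80 only if the retention time changes too. If you have a diode array and enough signal, cross-check against your standards: terminal 2-O-sulfate lowers the absorbance maximum by about 2 nm.

Partial conversion usually means mixed isomers or an unfinished reaction. Add fresh enzyme, and if the proportion holds, it's probably a mixture. If nothing moves but the standards work, it may simply be a resistant unsulfated end. Spike a standard into that fraction to check for inhibition, and desalt again if needed. Check its mass too, since an original chain end is saturated, 18 Da heavier, and can't be assigned with these enzymes.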